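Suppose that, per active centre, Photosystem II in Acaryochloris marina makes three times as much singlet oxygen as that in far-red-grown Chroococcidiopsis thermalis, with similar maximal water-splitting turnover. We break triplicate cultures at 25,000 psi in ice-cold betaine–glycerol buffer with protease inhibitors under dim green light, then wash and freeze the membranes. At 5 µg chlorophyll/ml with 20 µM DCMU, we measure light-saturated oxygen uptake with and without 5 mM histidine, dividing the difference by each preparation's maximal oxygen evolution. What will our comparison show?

Histidine reacts with singlet oxygen and so turns its production into net oxygen consumption. Subtracting the histidine-free rate removes background uptake, including oxygen reduction at Photosystem I, which is already small with DCMU present. Trapping is incomplete, but the same histidine concentration and buffer should capture a similar fraction in both preparations.

The denominator also suits the question. Maximal oxygen evolution is the number of active centres multiplied by their turnover. Since turnover is similar, dividing by it cancels differences in antenna size and photosystem ratio, while saturating light removes differences in how well the two pigment systems absorb the lamp's output.

The main risk is that detached chlorophyll or damaged centres could make singlet oxygen without evolving oxygen. Erasing a threefold difference would require extensive, one-sided damage, such as inactivating roughly two-thirds of the Chroococcidiopsis centres while they continued to make singlet oxygen. Cold breakage in dim light, stabilising buffer and washing make that unlikely, although a modest shared background could compress the ratio somewhat.

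The comparison should therefore show roughly three times as much histidine-dependent oxygen uptake per unit of oxygen evolution in Acaryochloris marina. This is a fair relative measure per active centre under these conditions, though not an absolute singlet oxygen yield.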